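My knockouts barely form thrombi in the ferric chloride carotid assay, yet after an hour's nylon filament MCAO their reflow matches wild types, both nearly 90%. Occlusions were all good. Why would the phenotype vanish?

The phenotype has probably not vanished, because your MCAO readout barely tests it. Ferric chloride injures the wall and makes occlusion depend on thrombosis. A plain filament blocks flow mechanically, and pulling it out restores flow whether or not the mouse can form a thrombus. With wild types near 90%, the knockouts have almost no room to do better.

There are three explanations worth considering, in this order.

1. Your procedure produces little thrombosis. This is plausible with bare nylon, silicone-coated tips or heparinized flushes. Omit heparin and try a collagen coating, which activates platelets and can keep flow low after withdrawal. Dip heat-blunted nylon repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry, aiming for about 5 µg each by weighing a batch before and after. The method is not well established, so first compare coated and bare filaments in wild types, looking for a sustained deficit and platelet thrombi. A 90-minute occlusion is a less specific fallback. Either change can raise mortality, and you should check for subarachnoid blood, since perforation also lowers flow.

2. Thrombosis occurs where or when you are not measuring. Early cortical Doppler readings can miss capillary plugging, striatal no-reflow and delayed decline. Follow perfusion for several hours and measure infarcts at 24 hours. Mice lacking von Willebrand factor or factor XII are protected in filament models, so equal early reflow does not rule out smaller lesions.

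3. The gene matters less in ischemic microvessels. Building an occlusive carotid thrombus depends heavily on platelet aggregation, whereas injury after transient MCAO depends more on platelet adhesion and inflammation. That would be a real finding about your pathway.

To separate these, use your current filaments and take four or five mice per genotype at around four hours of reperfusion, inject fluorescent lectin shortly before perfusion fixation, and stain for platelets and fibrin. Clear vessels in wild types support the first explanation, fewer plugs in knockouts support the second, and similar plugging in both supports the third. Any brains you have already stored could give you a first look.

If collagen fails and you need a stroke that depends directly on thrombosis, apply ferric chloride to the distal MCA. Record time to occlusion and reopening, because knockouts that never occlude will have smaller infarcts simply from receiving less ischemia.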